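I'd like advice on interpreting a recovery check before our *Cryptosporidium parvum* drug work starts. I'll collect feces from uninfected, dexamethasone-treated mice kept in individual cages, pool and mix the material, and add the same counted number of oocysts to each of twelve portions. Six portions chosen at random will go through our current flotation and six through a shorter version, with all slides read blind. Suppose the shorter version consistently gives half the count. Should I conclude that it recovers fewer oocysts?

Yes, that would be the right reading. Individual caging causes trouble when dexamethasone-treated mice are infected and you depend on them to shed, because they do so less often and in much smaller numbers than grouped mice. Your oocysts are added by pipette, so the donors' housing cannot change how many each portion starts with.

Analyze this as an ordinary recovery experiment. First, convert each slide count to a total for its portion, allowing for the final volume and the fraction examined. Next, calculate percent recovery as 100 × oocysts recovered ÷ oocysts added. Then compare the two sets of six with Welch's t test, and report the difference with its confidence interval. The separately processed portions are your replicates, because the question concerns the processing of this material.

You have no need to rehouse the donors. If the interval clearly excludes zero, conclude that the shortcut recovers about half as many oocysts, and keep your current flotation.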